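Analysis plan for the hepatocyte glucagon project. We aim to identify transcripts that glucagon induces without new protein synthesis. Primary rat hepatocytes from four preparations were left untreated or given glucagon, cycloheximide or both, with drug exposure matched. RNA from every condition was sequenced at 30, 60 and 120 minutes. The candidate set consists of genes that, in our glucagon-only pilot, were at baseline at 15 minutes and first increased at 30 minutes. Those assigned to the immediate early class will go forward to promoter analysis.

Candidates will be classified by the conventional criterion of cycloheximide resistance. That criterion is unsafe when the inhibitor is assessed only late in a response. Stress kinase activation and loss of feedback repressors are thought to let initially suppressed transcripts recover, so that they pass as resistant. Here all four conditions were collected at 30 minutes, when the candidates begin to increase, and any initial suppression will be directly visible. The existing libraries are sufficient.

At each time with significant glucagon induction, we will take normalized linear expression for untreated (U), glucagon (S), inhibitor (C) and combined (B) cultures and compute fractional inhibition as 1 − (B − U)/(S − U). A sensitivity analysis will replace the numerator with B − C, and discordant assignments will be marked.

Using working thresholds, genes remaining under 20% inhibition from 30 minutes onward will be designated immediate early and advanced to promoter analysis. Early inhibition of 20–80% will denote probable second phase. Inhibition above 80%, with no response to the inhibitor itself, will denote clear second phase.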